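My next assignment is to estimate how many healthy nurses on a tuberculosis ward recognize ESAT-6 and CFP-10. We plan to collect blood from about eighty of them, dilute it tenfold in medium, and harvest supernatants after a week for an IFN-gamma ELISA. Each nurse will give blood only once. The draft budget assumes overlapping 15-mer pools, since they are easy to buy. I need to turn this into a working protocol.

The antigen line in the budget has to change. These pools match recombinant protein in overnight ELISpot on isolated blood mononuclear cells (PBMC), but in 7-day, tenfold diluted blood they yield little or no IFN-gamma in most healthy exposed adults. Protein lifts typical readings to hundreds or thousands of pg/mL, and two to three times as many people respond. Early breakdown of peptides by blood proteases might explain this, but that is unproven. Endotoxin could instead be inflating the protein readings.

My protocol will go as follows.

1. I will buy both proteins, plus an irrelevant protein made by the same process and carrying similar endotoxin.
2. Each 1 mL culture will hold 100 µL of blood and one protein at 5 µg/mL, with medium making up the volume. Every donor also gets a medium-only well. I will harvest on day 7.
3. Because labs differ in what they find, I will pilot this on a few known responders and unexposed donors. The pilot will include pools at 3 µg/mL per peptide, both in the week-long culture and overnight to confirm that they are active.
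4. If the irrelevant protein gives a signal, or unexposed donors respond, I will resolve the contamination or cross-reactivity before trusting any protein result.
5. I will set positivity thresholds from unexposed donors and keep the irrelevant protein in the main survey, since I can't assume that all the extra IFN-gamma is antigen-specific.
6. I will compare ESAT-6 with CFP-10 only within one format, and never call a nurse unresponsive from a day 7 peptide well alone.

If the money only covers peptides, I will switch to overnight PBMC ELISpot at 3 µg/mL each. Otherwise, unless the pilot shows the pools working at a week, the nurses' blood goes onto protein.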